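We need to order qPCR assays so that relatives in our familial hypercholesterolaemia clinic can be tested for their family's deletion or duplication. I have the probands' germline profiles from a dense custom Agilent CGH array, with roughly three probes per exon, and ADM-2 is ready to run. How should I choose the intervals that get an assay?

Choose by individual probe amplitude. ADM-2 rewards length, so threshold 8 can keep broad artifacts yet lose half your real variants. Use threshold 6 without Fuzzy Zero, allowing two-probe intervals with absolute mean log2 ratios over 0.3. Shortlist those where at least a third of probes reach +0.5 for duplications or −0.8 for deletions, requiring two in three-probe calls. Review all profiles with a colleague, uncalled exons too, and confirm each proband before testing relatives. The cutoffs are provisional and exclude mosaics, so check that known single-exon variants survive them.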